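A microscopist would assume that identical staining makes Toxoplasma cysts of different ages comparable. I read that it needn't. Mild detergent in every buffer can extract a protein from the margin of older cysts while mostly sparing young ones, for reasons still unproven. A brief pulse keeps it there.

Yeast offers a companion case. A protein that gathers into foci under mild heat can be absent from isolated stress granule pellets, although standard markers persist. It probably detaches during lysis. In each, handling erases the more delicate signal.

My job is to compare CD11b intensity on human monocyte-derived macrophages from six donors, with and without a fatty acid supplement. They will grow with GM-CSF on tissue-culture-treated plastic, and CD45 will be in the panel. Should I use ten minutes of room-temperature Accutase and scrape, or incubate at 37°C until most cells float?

My readout has to outlast a treatment designed to undo attachments. Such treatments reach beyond their targets, and sturdy components can survive while others vanish. Accutase would be my detergent and CD11b my marginal protein, while bright CD45 could reassure me as falsely as the granule markers. I suspect that warmth would lower the readings, perhaps unevenly enough to mimic a supplement effect.

I'll take the first route. On mouse GM-CSF macrophages, Accutase for five minutes at room temperature and ten at 37°C reduces CD11b staining, probably by proteolysis, while ten at room temperature does not. I'll stop at ten, collect into cold serum-containing medium, and gently scrape and pool the rest. Human cells need their own validation, so both groups get a reference dish, scraped after 15 minutes in EDTA on ice. If Accutase reads consistently lower in live cells, I'll shorten it or switch to EDTA.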